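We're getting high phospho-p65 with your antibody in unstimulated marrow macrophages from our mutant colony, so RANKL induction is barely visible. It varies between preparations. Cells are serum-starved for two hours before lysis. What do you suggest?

The variation suggests your macrophages are already activated. Run wild-type littermates alongside and check these in order:

1. Starvation or handling may be stressing them. Replate, rest overnight, and compare your starvation with 0.5% serum plus M-CSF. Add RANKL without changing the medium.
2. Endotoxin or mycoplasma can activate NF-κB. Test the cultures, and use low-endotoxin serum and recombinant M-CSF.
3. The mutation or a colony infection may cause inflammation. Suspect genotype if only mutants stay high, and review health screens if littermates do too.

Then try 50 to 100 ng/mL RANKL for 0, 5, 15 and 30 minutes, with TNF as a positive control. Lyse with phosphatase inhibitors and normalise unsaturated bands to total p65. If induction remains faint, use IκBα degradation or p65 nuclear translocation instead.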